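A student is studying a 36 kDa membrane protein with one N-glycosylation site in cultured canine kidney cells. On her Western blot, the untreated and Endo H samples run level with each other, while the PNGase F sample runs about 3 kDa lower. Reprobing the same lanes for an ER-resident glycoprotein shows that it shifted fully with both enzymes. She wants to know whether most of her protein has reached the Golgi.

The reading follows from how each band is made.

An N-glycan starts in the ER in a high-mannose form, which Endo H can cut between the two innermost GlcNAc residues. Processing in the medial Golgi makes it resistant. PNGase F removes either form from a denatured mammalian protein.

Call the polypeptide mass P and the glycan mass G. The expected masses are then as follows:

- Untreated protein has mass P + G.
- PNGase F gives approximately P.
- Endo H gives P + 0.2 kDa if the glycan is sensitive, because one GlcNAc stays attached.
- Endo H leaves P + G if the glycan is resistant.

The third case needs care. On a membrane protein of this size, that one GlcNAc can hold the Endo H product visibly above the PNGase F product. Anyone trying to tell one sugar from none would run those products side by side to see whether their gel separates them.

Here, however, the Endo H band is level with untreated protein. The glycan has not been cut, so there is no single-GlcNAc product to consider, and the ordinary trafficking analysis applies.

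1. Establish that the protein carries an N-glycan. The drop of about 3 kDa with PNGase F shows that it does.
2. Establish that Endo H worked. The ER glycoprotein shifted fully in the same reaction, which rules out a failed digest.
3. Match the band to its case. A glycosylated protein that stays at P + G despite active Endo H carries a resistant glycan.
4. Inspect an unsaturated exposure for a minor band near the PNGase F height in the Endo H lane. If there is one, calculate the resistant fraction as the upper band's signal divided by the sum of both, after subtracting background.

She can conclude that most of the protein has reached at least the medial Golgi.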